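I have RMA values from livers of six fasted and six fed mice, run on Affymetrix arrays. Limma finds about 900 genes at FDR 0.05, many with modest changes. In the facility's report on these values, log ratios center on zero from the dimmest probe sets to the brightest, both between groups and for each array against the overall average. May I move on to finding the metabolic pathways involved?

Yes, go ahead. A long list of modest changes becomes suspect when RMA leaves log ratios drifting away from zero with intensity, because unchanged genes can then test as significant. Your facility looked at the summarized values, and they sit on zero throughout, so further normalization would offer little.

Keep your matrix and limma results. Run enrichment on the increased and decreased genes separately, using all tested genes as the background, and report fold changes alongside adjusted p-values so that readers can judge the smaller effects.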